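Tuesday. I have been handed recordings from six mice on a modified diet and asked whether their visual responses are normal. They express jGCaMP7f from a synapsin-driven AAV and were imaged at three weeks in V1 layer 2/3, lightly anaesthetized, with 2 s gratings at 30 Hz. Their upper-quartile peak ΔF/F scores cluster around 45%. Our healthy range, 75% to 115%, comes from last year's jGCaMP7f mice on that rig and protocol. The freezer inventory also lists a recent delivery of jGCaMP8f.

Scores at about half the usual level make me ask whether the benchmark applies. It would fail if the indicator had changed. With gratings at 30 Hz, jGCaMP8f gives around 0.4 times the peak of jGCaMP7f despite its better single-spike response, partly because brief peaks slip between frames. Healthy jGCaMP8f mice could look much like these.

But these six express jGCaMP7f, as did the reference animals, and the stimulus, frame rate and preparation are the same. The new stock has no bearing on them. There is nothing to convert, and applying a factor of 0.4 would hide a real difference.

I will run our usual script, with the same neuropil subtraction, baseline window, trial count and cell selection used for the healthy range. After the routine look at motion, expression and anaesthesia records, I will compare one score per mouse with the existing limits. If the values hold, I will report that this group's responses are below normal. Whether the diet caused that is a separate question, best answered against littermates on standard food.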